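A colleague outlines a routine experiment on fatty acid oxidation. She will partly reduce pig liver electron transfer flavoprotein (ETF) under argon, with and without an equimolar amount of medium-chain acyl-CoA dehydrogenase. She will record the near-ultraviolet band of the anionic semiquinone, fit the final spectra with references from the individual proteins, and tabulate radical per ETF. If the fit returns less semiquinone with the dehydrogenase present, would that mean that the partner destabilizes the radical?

That conclusion requires the proteins to absorb together as they do apart, which the plan does not test. With Acidaminococcus fermentans EtfAB and butyryl-CoA dehydrogenase, reduction by one equivalent of NADH leaves the 377 nm trace nearly flat even though the partner increases the radical yield. Weaker absorbance by the bound radical is probably part of the reason. The pig proteins need not behave that way, but they should be checked before a lower fitted value is interpreted.

I recommend the following additions.

1. Titrate ETF anaerobically with dithionite until the semiquinone band is maximal.
2. Mix it with the dehydrogenase at the planned concentrations. Compare the spectrum with the sum of spectra recorded separately at those same concentrations. This is the key comparison, and a difference of a few percent deserves attention.
3. Repeat with oxidized ETF and any other redox state needed in the fit. A change with oxidized ETF too means that the effect is not specific to the radical.
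4. If the semiquinone mixture alone changes, use electron paramagnetic resonance (EPR) to compare it with unmixed semiquinone of equal concentration. A reduced count shows real radical loss. An unchanged count indicates an optical effect, without assigning it to a particular flavin.

If mixed and summed spectra agree throughout, and the reaction shows the expected absorbance change, she should keep her ordinary fit and accept a reproducibly lower value as a lower yield.

If they disagree, or the trace is flat where she expects radical, she should freeze matched, replicated endpoints with and without the dehydrogenase. She should record EPR at 130 K under identical, nonsaturating conditions and calibrate the double integrals against dithionite-titrated semiquinone at 5, 10, 20, 40 and 80 μM. Those counts should then decide whether she reports that the partner lowers the yield.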